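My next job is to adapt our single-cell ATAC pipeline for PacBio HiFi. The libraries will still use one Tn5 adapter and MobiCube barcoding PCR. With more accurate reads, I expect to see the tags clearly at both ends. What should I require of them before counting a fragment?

Good fragments can carry the same UMI twice. In Nanopore dscNanoATAC of GM12878, about four fifths of dual-barcode reads do, so demanding distinct UMIs wastes about half the usable reads. HiFi could give another proportion. Before filtering on clipping, I'll check about 100,000 reads for matching well above a within-cell UMI shuffle, with diverse UMIs and singly aligned inserts. My starting rule will be to accept matching reads that align once, alongside unmatched and single-barcode reads, and to deduplicate on cell barcode plus coordinates.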